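When a tagged yeast protein survives auxin-triggered destruction, it is easy to infer that the cells need more auxin receptor. They may need less. Excess receptor possibly holds the protein and the destruction machinery apart by binding each separately.

Faint chemical labelling of ketones in natural organic matter is equally ambiguous. Labelling climbs with reagent dose and then, for unknown reasons, declines. What these share is that surplus can look exactly like shortage.

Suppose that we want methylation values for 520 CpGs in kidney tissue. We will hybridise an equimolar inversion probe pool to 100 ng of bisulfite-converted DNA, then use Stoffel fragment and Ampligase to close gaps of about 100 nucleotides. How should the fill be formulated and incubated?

A driving ingredient must be dosed, and wherever yield has a peak, a generous safety margin can carry us over it. The receptor or labelling reagent here is dNTP. Following the polymerase's Km could give few inserts, which we might mistake for starvation. Side reactions are a plausible but unproven cause.

Because additional dNTP can reduce capture of inserts, the starting recipe is 5–50 nM with a 16-hour fill at about 50 °C. Findings differ among laboratories, so confirm it by sequencing trial captures at 5, 50 and 500 nM. Adopt the condition that covers most targets while keeping the insert fraction high, and anticipate that perhaps half the CpGs in this unbalanced pool will have adequate depth.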